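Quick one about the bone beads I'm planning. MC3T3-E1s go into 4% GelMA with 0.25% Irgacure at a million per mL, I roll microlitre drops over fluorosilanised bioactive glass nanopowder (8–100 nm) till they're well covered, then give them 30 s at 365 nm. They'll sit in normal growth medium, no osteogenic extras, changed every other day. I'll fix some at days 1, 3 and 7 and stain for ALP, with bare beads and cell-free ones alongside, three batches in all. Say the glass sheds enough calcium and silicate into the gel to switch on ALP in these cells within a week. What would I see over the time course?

The first thing I'd weigh is whether the water-repellent shell could starve the cells. A 1 µL bead has a radius of about 0.6 mm and holds about 1,000 cells. At a rough 0.1–0.2 pmol of glucose per cell per hour, they use 2–5 nmol a day, against about 5 nmol inside the bead, so a perfect seal would cause trouble within a couple of days. But glucose diffuses through a bare bead in roughly ten minutes, so the shell would have to slow exchange around a hundredfold to matter. A rolled-on powder is a porous layer of aggregates with gaps, and serum proteins and glass hydration should progressively wet it. Oxygen crosses even air-filled pores, and consumption should lower its central concentration by only a few micromolar out of about 200. Starvation is therefore unlikely.

The powder could also scatter the curing light, which matters with only 30 seconds of exposure. However, a thin coat of this glass absorbs little at 365 nm and much of the scattered light still enters the drop. If your lamp cures the bare beads comfortably, the coated ones should set too, which you'll see as soon as they reach 37 °C.

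Given the ion release you're supposing, I'd expect little or no ALP staining on day 1, with mostly rounded cells in both groups. By day 3, the coated beads should show scattered, faintly positive cells, and by day 7 more numerous and clearly stained ones, possibly favouring the periphery, although ions should reach the whole bead. Bare beads should stay weak, perhaps rising slightly because MC3T3-E1s have some basal ALP. Cell-free beads should show no cell-shaped staining and will reveal any background from the shell. Cut the beads open if the coating obscures the view. That time course would support early osteogenic differentiation driven by the coating.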